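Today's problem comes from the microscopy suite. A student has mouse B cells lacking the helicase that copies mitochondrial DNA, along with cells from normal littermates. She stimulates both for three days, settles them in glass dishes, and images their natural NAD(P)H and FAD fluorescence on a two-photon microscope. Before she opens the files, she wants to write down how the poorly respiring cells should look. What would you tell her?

Many of you will say that they should be bright with unburned NADH. That is what happens minutes after you block respiration. These cells, however, have lived with their defect throughout activation. Normal B cells gain NAD(P)H as they activate, and such mutants can miss nearly all of that gain, while their FAD holds steady or rises. So she should predict dimmer NAD(P)H and a higher redox ratio, FAD/(NAD(P)H+FAD), in the cells that respire less. Changing the instrument does not change that biology.

Of course, vigorous respiration can give a high ratio too. To tell which she has, she should image resting and stimulated cells of both genotypes, after 45–60 minutes with or without glucose, on a stage held at one temperature. Then she adds oligomycin, titrated around 10 µM, and follows the same fields to a plateau. Respiring cells brighten in NAD(P)H, and defective cells hardly move.

The evidence for this reversal is limited, and laboratories disagree, so she should check her interpretation by measuring oxygen consumption.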